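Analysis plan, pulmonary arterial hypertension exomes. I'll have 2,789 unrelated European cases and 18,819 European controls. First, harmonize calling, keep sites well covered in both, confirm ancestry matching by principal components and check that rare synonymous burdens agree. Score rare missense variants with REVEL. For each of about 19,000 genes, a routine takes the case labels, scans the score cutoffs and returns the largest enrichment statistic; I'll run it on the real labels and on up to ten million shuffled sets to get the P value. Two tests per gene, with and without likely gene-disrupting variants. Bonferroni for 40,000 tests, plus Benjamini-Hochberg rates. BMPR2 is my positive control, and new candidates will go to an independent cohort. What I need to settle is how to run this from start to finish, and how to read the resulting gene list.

If I imagine a top gene failing replication even though BMPR2 and the synonymous burdens looked right, my first suspect is the cutoff scan, because picking the best of many cutoffs inflates the statistic. But the routine takes the labels and repeats the entire scan on every shuffle. The null statistics get the same advantage as the real one, so the selection is already paid for. REVEL scores don't depend on my labels either.

Next I wonder whether the shuffles resolve small enough P values. My Bonferroni threshold is 0.05/40,000, or 1.25 × 10^-6, and ten million shuffles reach about 10^-7. At the threshold I expect about 12 exceedances, giving roughly 30% Monte Carlo error. That matters only for borderline genes, for which I can report an interval or run more shuffles.

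What could still escape is a calling artefact or founder variant confined to one gene. Harmonized calling, shared coverage and ancestry matching make widespread trouble unlikely, and read inspection and replication should deal with isolated cases.

So I would run the plan as written. I'd finish quality control, fix the frequency filter and variant classes using rules independent of case status, and run both tests per gene, shuffling whole individuals' labels and keeping 2,789 cases. I'd stop early for clearly null genes and calculate P as (b + 1)/(N + 1) for completed runs, where b counts shuffled maxima at least as large as the observed one. Then I'd check the quantile plot and BMPR2, and inspect the variants behind each hit.

I'd read genes below 1.25 × 10^-6 as exome-wide significant associations, and those passing only Benjamini-Hochberg as candidates. Absence from the list doesn't exclude a gene. Enrichment at the winning cutoff will be optimistic, so I'd freeze that cutoff and estimate the effect in the independent cohort.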